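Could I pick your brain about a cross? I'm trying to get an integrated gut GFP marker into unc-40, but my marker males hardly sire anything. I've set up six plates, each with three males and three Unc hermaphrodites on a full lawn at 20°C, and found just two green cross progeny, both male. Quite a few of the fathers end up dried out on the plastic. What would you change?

Your main problem is probably too few encounters: males wander off, and a full lawn spreads out the rest. The marker may also make them poor maters.

1. Use your two green males now, if they are still young. They should be heterozygous for both unc-40 and the marker, and green sons show that the insertion is autosomal. Put them with two or three marker strain L4 hermaphrodites, which are easier mates than Uncs. Once male offspring confirm mating, single about twelve L4 sisters. Half the cross progeny should segregate Uncs.
2. Repeat the original cross on a 5 to 10 mm spot of OP50 in the plate centre, with ten to twelve young males and three or four late L4 Uncs. Pick the males as L4s the day before. Keeping food and mates together reduces escapes.
3. Alongside it, cross N2 males to marker hermaphrodites and mate their green sons to the Uncs. Heterozygous males often perform much better, and if only they succeed, the marker strain was the problem.

From the Unc crosses, single green non-Unc hermaphrodites, pick their green Unc offspring, and keep lines giving only green progeny. If green Uncs are far rarer than the expected 3 in 16, the insertion is probably linked to unc-40 on chromosome I, so screen more animals or switch markers.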